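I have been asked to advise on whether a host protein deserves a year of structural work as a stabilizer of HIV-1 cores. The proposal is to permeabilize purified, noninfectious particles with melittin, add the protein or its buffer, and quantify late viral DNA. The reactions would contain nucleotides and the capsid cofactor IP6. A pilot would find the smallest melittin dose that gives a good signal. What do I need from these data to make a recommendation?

The DNA will come from reverse transcription inside cores once melittin lets nucleotides through the membrane. That tells me about stability only if synthesis needs the capsid to be stabilized. Under about 2.5 µg/mL melittin, late products can accumulate with no IP6 supplied, and a pilot seeking the smallest productive dose could land right there. I might then dismiss a real stabilizer because the reaction had little need of one.

I suspect either that the remaining membrane shelters the core or that the particles hang on to their own IP6, but I wouldn't put money on which.

So I want the pilot changed. I'll ask for 1, 2.5 and 10 µg/mL melittin, each with 40 µM IP6 and with none. I also want a tube lacking melittin, and another lacking dNTPs to expose leftover plasmid. If the low doses show little dependence, my first bet is 10 µg/mL, with particles at 50 nM capsid protein.

I'll have the host protein tested at a dose where supplemented yield is strong and withholding IP6 plainly reduces it, and base my recommendation on that.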